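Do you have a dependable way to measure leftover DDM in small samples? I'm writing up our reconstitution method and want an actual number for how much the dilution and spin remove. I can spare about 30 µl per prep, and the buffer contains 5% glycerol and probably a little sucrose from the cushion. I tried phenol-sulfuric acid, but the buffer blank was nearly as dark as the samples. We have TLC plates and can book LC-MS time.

I'd use LC-MS. It needs only a few microlitres and separates DDM from the sucrose and glycerol. Sucrose is probably behind your dark blank, and would spoil anthrone too.

1. Mix 5 µl of sample with 45 µl of methanol containing an internal standard, ideally deuterated DDM, otherwise undecyl maltoside. Spin out the protein and dilute into range.
2. Run a C8 or C18 column with a water/acetonitrile gradient containing 0.1% formic acid. Divert the early salts and sugars to waste, and finish with an isopropanol wash to clear lipids.
3. Monitor the formate adduct at m/z 555.3 in negative mode, or the sodium adduct at 533.3 in positive mode.
4. Calibrate from roughly 0.1 to 20 µM as injected, using detergent-free liposomes in your buffer as the matrix. Check spike recovery and inject blanks between samples, because DDM carries over.

Measure the starting mixture, supernatant and resuspended pellet from three preps. Report percentage removed from total amounts, plus the final DDM to lipid molar ratio, since DDM partitions into bilayers and more can remain than dilution predicts.

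TLC is a reasonable fallback. Run silica in chloroform/methanol/water (65:25:4), stain with orcinol-sulfuric acid and compare with 0.5 to 10 µg standards by densitometry. Sucrose stays near the origin, but low residual DDM may give you only an upper limit.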